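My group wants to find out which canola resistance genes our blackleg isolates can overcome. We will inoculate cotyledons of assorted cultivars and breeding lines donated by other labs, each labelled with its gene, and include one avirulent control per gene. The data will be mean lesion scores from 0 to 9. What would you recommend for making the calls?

Confirm every high score from those unvalidated lines with the same gene in a strongly responding background, such as a validated Topas line. Some backgrounds, including several Westar-derived lines, weaken resistance until avirulent isolates sometimes look virulent. This depends on the isolate, so one good control cannot clear a line.

Inoculate the donated line, its Topas counterpart and susceptible Topas DH16516 together. At 14 days, DH16516 must exceed 8, or you need a repeat with fresh inoculum. Then call virulence only where the Topas counterpart is fully diseased.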